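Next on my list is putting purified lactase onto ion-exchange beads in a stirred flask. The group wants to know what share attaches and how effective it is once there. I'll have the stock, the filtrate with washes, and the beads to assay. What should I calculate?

Usually I'd count missing activity as bound, but unbound enzyme may be less active per milligram, even with a stable bead-free control. For cation-tagged glycosyltransferases shaken fast with carboxylated cellulose at high loading, that shortcut roughly doubles yield and halves effectiveness. I'll measure total dissolved protein (P) and activity (A) before and after.

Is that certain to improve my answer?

No. The gap isn't established for beads, so I'm checking. If A/P holds, either yield works. If it falls, I'll report both fractional losses, calling the activity yield apparent, and give protein-based effectiveness as bead activity/(protein removed × starting A/P).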